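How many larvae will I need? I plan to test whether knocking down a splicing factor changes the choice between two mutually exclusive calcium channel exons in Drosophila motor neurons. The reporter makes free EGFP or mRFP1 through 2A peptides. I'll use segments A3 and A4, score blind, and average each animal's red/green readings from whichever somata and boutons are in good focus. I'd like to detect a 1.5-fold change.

Best answer: Before counting animals, look at what goes into each average. Yours blends two sampling sites in proportions that nobody controls. If sites differ, such an average moves with the blend. A random blend adds scatter, and one that differs between groups adds a bias that no sample size removes.

Your sites are somata and boutons, and they can't be assumed to agree. In larval motor neurons, this kind of reporter leans further toward the dominant exon in terminals. That is known for just one gene, and is unexplained. If knockdown leaves fewer usable boutons, those animals will be weighted toward somata, and you could report a weakened exon preference when splicing hasn't changed.

Even soluble fluorophores need a separate ratio for each compartment. Run a pilot with your construct and a color-swapped version, keeping settings fixed and recording somata and boutons separately. In each compartment, multiply red/green from the construct where exon B is red by green/red from the one where B is green. The square root is the calibrated B:A ratio. The pair also tests any soma-to-bouton shift, since a color artifact reverses its direction in B:A terms and an exon-linked shift doesn't. Then choose one compartment for comparing knockdown with control, and base your power calculation on the variation between animals in that compartment.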